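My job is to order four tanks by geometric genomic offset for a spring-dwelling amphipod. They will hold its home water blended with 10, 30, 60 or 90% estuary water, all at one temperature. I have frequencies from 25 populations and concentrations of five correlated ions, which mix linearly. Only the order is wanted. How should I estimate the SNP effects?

Thermal differences would be the obvious confounder, but the tanks share a temperature. More interesting is that five measurements track each other across rather few populations, which makes their individual coefficients unstable. When destinations differ from home in different directions, those errors probably swell some offsets more than others, and a joint fit can shuffle the order.

Do my tanks differ in direction? Each lies on the line from home water to estuary water, so its difference vector is one fixed vector times the mixing fraction. Its offset is that fraction squared times a common positive constant. Bad coefficients may change the constant considerably, but the offsets will still stand as 1 to 9 to 36 to 81.

I'll standardize the concentrations, fit the ordinary joint latent factor mixed model, and report the order, with the 10% tank lowest.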